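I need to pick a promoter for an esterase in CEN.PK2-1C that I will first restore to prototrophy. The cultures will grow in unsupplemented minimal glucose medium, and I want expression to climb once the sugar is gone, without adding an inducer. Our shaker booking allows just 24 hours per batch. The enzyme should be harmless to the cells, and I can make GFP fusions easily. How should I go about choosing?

An ethanol screen is tempting, but it could steer me to ADH2. In CEN.PK minimal medium, that promoter is strong on fresh ethanol and stays weak after glucose runs out. I don't need its silence on glucose, so SSA1 and HXT7 come first.

HXT7 peaks modestly near 24 hours and SSA1 near 48, but peaking earlier needn't mean more protein. I'll follow both in my production medium against GFP-free cells, measuring glucose and ethanol to locate the shift. Then I'll take the one that is stronger at 24 hours and confirm it with the esterase.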